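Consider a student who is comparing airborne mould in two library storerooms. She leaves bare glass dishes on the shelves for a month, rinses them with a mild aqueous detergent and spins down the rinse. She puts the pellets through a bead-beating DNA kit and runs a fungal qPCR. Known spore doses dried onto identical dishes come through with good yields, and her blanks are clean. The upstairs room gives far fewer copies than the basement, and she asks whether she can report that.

A hasty verdict would wrongly blame the low upstairs numbers on washing the collector and leaving it out of the extraction. That worry belongs to adhesive film, where an acetone or ethanol soak followed by drying can wipe out the signal. There, you would bead-beat the film itself, provided its glue holds together. But her dishes are bare glass. She has no glue and no solvent residue, and her known doses show that rinsing works. She should keep her procedure, compare copies per dish and report that less fungal DNA settled upstairs.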